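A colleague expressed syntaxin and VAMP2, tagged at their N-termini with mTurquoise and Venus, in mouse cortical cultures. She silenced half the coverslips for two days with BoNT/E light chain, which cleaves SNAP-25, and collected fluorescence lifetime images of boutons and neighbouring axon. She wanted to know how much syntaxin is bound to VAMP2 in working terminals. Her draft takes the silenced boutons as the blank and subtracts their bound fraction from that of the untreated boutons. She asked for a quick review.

The subtraction should go, because that blank contains real binding. Cleaving SNAP-25 stops fusion, so the post-fusion cis complexes shared by boutons and shafts nearly disappear. Syntaxin and VAMP2 nevertheless stay associated in boutons, probably as binary complexes promoted by the active zone, although tethering could contribute. Expect roughly 15% to remain bound. Subtracting this removes the bouton-specific signal and leaves something closer to the cis pool.

She should report the bound fraction directly as A1, the normalised fast amplitude of a two-exponential fit corrected for incomplete decay, at matched, near-endogenous acceptor levels. For each untreated bouton, she should then calculate A1(bouton) − A1(adjacent shaft), choosing shaft without docked vesicles. This estimates the trans pool. Her silenced boutons should sit near that difference or several points above it, as hotspots on an almost empty axon.

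To confirm cleavage, she should stain for loss of intact SNAP-25 and check that the shaft signal has gone. A syntaxin/syntaxin pair, which should show negligible binding, will test for crowding.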